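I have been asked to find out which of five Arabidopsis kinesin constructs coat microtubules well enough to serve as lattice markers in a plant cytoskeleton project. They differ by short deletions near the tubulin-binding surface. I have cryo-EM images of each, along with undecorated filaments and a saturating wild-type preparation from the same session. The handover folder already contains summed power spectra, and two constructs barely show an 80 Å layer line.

Before crossing off those two, I should ask what else a deletion could do. It might let an attached head rock. The line falls roughly as f² × exp(−4π²σ²/80²), with occupancy f and root-mean-square axial displacement σ in ångströms, so a complete coat displaced by 15 Å resembles half a coat.

What I need is the amount of protein outside the wall. I will align and sum segments without favouring decorated ones, average along the axis, and scale to tubulin, matching defocus and protofilament number. Integrating a band broad enough for blurred heads gives M, and coverage is C = (M − M_bare)/(M_saturated − M_bare). Peak height would penalize rocking all over again.

This score is not well validated, so I will set its cutoff from saturated replicates and bootstrap over micrographs. Very mobile heads could still escape it, so doubtful constructs get co-sedimentation in the imaging buffer and nucleotide, with a microtubule-free tube alongside.

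If those two carry substantial density, I will report them as bound but disordered.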